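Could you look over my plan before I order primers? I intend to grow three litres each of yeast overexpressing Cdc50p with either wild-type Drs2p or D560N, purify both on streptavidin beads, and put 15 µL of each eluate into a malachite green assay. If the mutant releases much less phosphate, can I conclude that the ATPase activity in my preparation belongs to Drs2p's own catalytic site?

Order primers for the dephosphorylation mutant E342Q instead. D560N expresses very poorly in this system, so its 15 µL would contain far less Drs2p and Cdc50p. A weak signal would not separate lost catalysis from missing protein.

Express E342Q and Cdc50p from one plasmid, and process three litres exactly as for wild type. You can expect the same yield. Assay matched amounts with and without PI4P, always including phosphatidylserine. The mutant will retain some background but show no detectable PI4P response. Base your conclusion on the PI4P-dependent activity seen only in wild type.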